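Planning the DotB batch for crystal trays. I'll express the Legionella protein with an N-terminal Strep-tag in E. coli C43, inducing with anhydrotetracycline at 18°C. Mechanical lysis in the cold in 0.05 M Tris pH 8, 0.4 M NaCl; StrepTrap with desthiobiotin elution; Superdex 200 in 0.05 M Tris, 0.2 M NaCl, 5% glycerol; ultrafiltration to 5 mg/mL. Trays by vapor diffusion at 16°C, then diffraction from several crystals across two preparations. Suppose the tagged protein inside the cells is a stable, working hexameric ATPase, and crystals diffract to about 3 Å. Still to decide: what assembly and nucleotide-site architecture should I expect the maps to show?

Expect a hexameric ring with a central channel and six nucleotide clefts, probably empty or holding a solvent anion, since no nucleotide is being added.

DotB belongs to the PilT/VirB11 family of secretion ATPases. Each subunit should have a PAS-like N-terminal domain joined by a flexible linker to a RecA-like C-terminal domain, with the N-terminal domain packed against the neighbour's C-terminal domain. Each cleft lies between the two domains of one subunit, near the subunit interface. Walker A, Walker B and the Asp and His boxes come from the C-terminal domain, with arginines reaching in from the N-terminal domain. Hinge angles may vary around the ring, so I won't impose exact sixfold symmetry.

A stable hexamer should survive cold lysis, moderate salt and gentle elution, and the small tag has already proved compatible with activity. At 3 Å, the fold, interfaces, P-loops and larger side chains should be clear, though waters and fine catalytic geometry will not. For occupied sites, I'll set parallel trays with Mg and AMP-PNP.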